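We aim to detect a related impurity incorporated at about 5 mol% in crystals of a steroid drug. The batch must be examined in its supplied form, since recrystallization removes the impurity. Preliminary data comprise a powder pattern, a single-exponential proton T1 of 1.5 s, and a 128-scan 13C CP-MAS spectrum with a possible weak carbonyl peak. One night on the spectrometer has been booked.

Declaring the impurity absent after 128 scans would confuse a few minutes of averaging with a meaningful detection limit. The spectrum simply needs more scans.

Averaging becomes impractical when proton T1 reaches hundreds or thousands of seconds, and dry ball-milling with a little anhydrous CuCl2 is then worth considering. This batch relaxes in 1.5 s with no slow component, already about what that treatment could deliver. We will therefore pack it as supplied.

The recycle delay will be 1.3 × T1, or about 2 s, subject to the probe's decoupling duty limit. After optimizing cross-polarization on the host, we will collect roughly 25,000 scans in fourteen hours. Signal-to-noise grows with the square root of the scan count, so we expect about a fourteenfold improvement.

Data will be saved in blocks to expose drift. We will accept the candidate peak if it appears in both halves of the run and is neither a host resonance nor a spinning sideband. Otherwise, we will report that the impurity was not detected and state the noise level.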